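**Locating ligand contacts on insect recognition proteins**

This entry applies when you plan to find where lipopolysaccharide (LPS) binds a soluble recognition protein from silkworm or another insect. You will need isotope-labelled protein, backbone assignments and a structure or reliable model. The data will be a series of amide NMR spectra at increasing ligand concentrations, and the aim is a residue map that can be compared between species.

1. **Begin with purified smooth LPS, which has the O-antigen.** Rough LPS looks simpler but can miss a real binder, even in detergent. Smooth LPS gives small, mappable shifts at 0.8 mg/mL in soluble E. coli LPS transport proteins. That evidence covers one laboratory-purified serotype, O157:H7, so treat it as a starting point for insect proteins. Whether dispersal or chemistry is responsible remains open.

2. **Collect an LPS-free reference and prepare a buffer-addition control.** Small buffer effects could otherwise pass for binding. The transport proteins work in 50 mM sodium phosphate, 150 mM NaCl, pH 8, at 25–45 °C. Confirm that your protein gives good spectra there.

3. **Make the first dose about 0.1 mg/mL.** A large opening dose could erase the peaks you need. Sugar-binding galectin-3 and membrane-binding α-synuclein lose signals across domains at a few tenths of a mg/mL of commercial smooth LPS, probably by binding micelles. Many recognition proteins bind sugars, so watch for the same behaviour.

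4. **Calculate I/I₀ before every further dose.** Divide each peak's current intensity by its reference intensity and plot the ratios along the sequence. Loss throughout a domain supports reporting that domain, but cannot locate a site. Going lower may not recover shifts.

5. **Increase gradually to 0.8 mg/mL while intensities hold.** Do not chase saturation or fit a Kd to total LPS. Smooth LPS still aggregates, and better dispersal need not supply more free monomer.

6. **Map shifts above two standard deviations.** They may be only 0.02 ppm, so look for spatial clusters. Include any assembled complex, whose interface may respond when separate subunits do not. A cluster does not distinguish lipid A contacts from sugar contacts.

7. **Choose the preparation to continue with.** Keep rough LPS if its chemotype is your subject or it already gives a clear, controlled signal. Follow unchanged spectra with another assay, since they cannot exclude binding. When only smooth LPS gives clustered shifts, use it for the final map.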